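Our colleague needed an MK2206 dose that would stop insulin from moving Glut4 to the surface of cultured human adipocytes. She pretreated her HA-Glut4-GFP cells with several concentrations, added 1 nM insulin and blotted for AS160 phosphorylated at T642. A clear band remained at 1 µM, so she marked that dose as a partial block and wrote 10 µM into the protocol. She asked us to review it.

This protocol may discard a fully effective dose in favor of an overdose. In mouse adipocytes, MK2206 can abolish translocation while substantial T642 phosphorylation persists. Labs differ on this, so she must check her human cells directly.

She should measure surface HA/GFP at each dose, with and without insulin, and take the lowest dose that reduces the insulin response to within a preset tolerance, such as 10% of the vehicle response. She should then confirm that inhibitor-resistant Akt2-W80A restores translocation at that dose. The band need not disappear.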